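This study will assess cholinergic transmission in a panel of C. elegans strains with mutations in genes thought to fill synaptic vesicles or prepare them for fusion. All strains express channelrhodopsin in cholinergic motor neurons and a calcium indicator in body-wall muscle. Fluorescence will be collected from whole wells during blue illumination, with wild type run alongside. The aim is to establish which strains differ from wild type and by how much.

The suspected defects are presynaptic, but the reporter sits in muscle. Severe loading or priming defects can leave its peak unchanged, probably because muscle excitability rises. Nor should an enlarged peak be expected, even in strains that contract more strongly. The primary outcome will therefore be the decline during sustained stimulation, which presumably exhausts usable vesicles.

1. We will image about 1,000 animals per well in at least three independent replicates, including a known fatiguing mutant.
2. We will record a baseline and then illuminate continuously for about 120 seconds. This also applies to slow-closing channelrhodopsins, which yellow imaging light closes. Pooled wild type should peak near 10% ΔF/F₀ within 20 seconds and then decline. Single-animal timing is several times faster and will not be used.
3. We will subtract the offset caused by blue light and confirm that animals raised without retinal give flat traces.
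4. Each trace will be scaled to its own peak as N(t) = ΔF(t)/ΔF(peak).
5. We will plot mutant minus wild-type N(t). Fatigue should appear as negative values after roughly 20–25 seconds.
6. The fatigue index will be mean N(t) in a late window. Starting from 90–120 seconds, we will find where pilot controls separate best relative to their scatter, then fix that window. Because the index is untested, we will validate it on fresh controls.
7. We will report each strain's gap from wild type with its variation between replicates. A lower index indicates greater fatigue.
8. Peak amplitude and time to peak will be reported as quality checks, since weak or delayed responses can look sustained after scaling. Amplitude also captures changes the index misses, such as the smaller responses of receptor or synaptotagmin mutants.

The expected patterns rest on few alleles and replicates. Loading defects can mimic recycling defects, so no mechanism will be assigned from trace shape, and strains of interest will be referred for electrophysiology.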